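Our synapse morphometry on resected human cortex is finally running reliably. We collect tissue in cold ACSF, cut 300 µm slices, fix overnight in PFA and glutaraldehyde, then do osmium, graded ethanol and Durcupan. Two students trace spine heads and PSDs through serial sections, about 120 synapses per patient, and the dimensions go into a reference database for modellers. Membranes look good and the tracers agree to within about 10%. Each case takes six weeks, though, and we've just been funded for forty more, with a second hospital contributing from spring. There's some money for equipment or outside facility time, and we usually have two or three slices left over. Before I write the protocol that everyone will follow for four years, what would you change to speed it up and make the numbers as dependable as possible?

The main change I'd make is to high-pressure freeze spare slices from a subset of cases. Good membranes and tracer agreement don't establish that dimensions match living tissue. Immersion fixation and dehydration can shrink spine heads substantially while sparing PSDs. Chemical preparation can also collapse extracellular space and widen necks, and modellers would inherit any such bias. Head shrinkage varies between preparations and is uncertain in human cortex, so measure it in your own tissue.

Buy facility time for five or six paired cases. Let slices recover in warm, oxygenated ACSF, then fix one and freeze its neighbour at the same moment, followed by freeze substitution. Cut both at 200 µm or less, and expect to discard ice-damaged regions. Compare head area and PSD length in about 300 random profiles per condition, matching layer, resin and orientation. Calibrate heads, PSDs and necks separately, since one correction factor is unlikely to fit all, and deposit both raw and corrected values. If no freezer is within reach, live STED of dye-filled spines is an alternative check.

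Keep chemical fixation for the main series, with these changes:

- Automate segmentation. Tracing is probably your bottleneck, so train a model on your existing annotations and have the students proofread. Keep 10% double-traced and blind.
- Outsource imaging if sectioning is slow. FIB-SEM at 5 to 8 nm suits necks and automated segmentation, while array tomography covers larger volumes. Settle any heavier staining before starting.
- Standardise both hospitals. Specify time to fixation, temperature and buffer osmolality, embed centrally, and run a few split samples before spring.
- Sample by rule. Fix the layer and depth from the cut surface, and use an unbiased counting volume with margins so that large spines aren't lost at the edges.
- Record the context. Include age, region, diagnosis, medication, distance from the lesion and preparation method with every entry.

I wouldn't trace more synapses per patient. Resample your existing data to see whether 60 to 80 would do, as variation between patients may dominate. Forty consecutive six-week cases would take over four and a half years, so overlap them, and time the revised workflow on two completed cases before locking the protocol. Bank the remaining slices in resin.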